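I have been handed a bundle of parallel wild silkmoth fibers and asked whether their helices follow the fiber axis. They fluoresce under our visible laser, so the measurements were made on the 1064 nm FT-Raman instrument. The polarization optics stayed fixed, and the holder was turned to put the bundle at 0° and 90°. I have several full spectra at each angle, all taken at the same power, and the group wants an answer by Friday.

Ordinarily I would compare the 1658 cm⁻¹ heights and read a match as disorder. That could be wrong, because axial α-helices favor parallel scattering in amide I and axial 3₁-helices favor perpendicular scattering. Together they can cancel, whichever instrument I use. My answer has to rest on the other helical bands too.

1. I will fit both angles jointly over 1150–1750 cm⁻¹ using Gaussian–Lorentzian peaks with shared positions, widths and shapes, without normalizing the spectra separately.
2. Amide I gets components at 1640 (coil), 1658 (helix), 1671 (sheet), 1684 and 1698 cm⁻¹ (turns).
3. Amide III gets about six, including 1266 (helix) and 1241 cm⁻¹ (helix plus sheet). I also need the helical 1416 cm⁻¹ peak and its neighbors.
4. From the heights I will compute P = (I₀ − I₉₀)/(I₀ + I₉₀). Errors will come from replicates and about 15 refits, shifting starting positions and widths by ±5 cm⁻¹ and heights by 10%.
5. Turning the holder could change the collected signal, so I will check that coil gives about zero. Sheet bands should have similar magnitudes, with amide I negative.
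6. I will vary the widths around 1266 to see whether its result holds.

If 1658 is flat but 1266 and 1416 are clearly polarized, I will report oriented helices, probably of both types. If amide I is positive and amide III negative, α dominates, and the reverse points to 3₁, assuming axial alignment. I will write "consistent with random" only if every helical band is tightly near zero. Anything else is inconclusive, including polarization at 1241 alone, which sheets could explain.

Cancellation has little direct evidence behind it, so I would seek support from polarized infrared near 1265 cm⁻¹ for orientation and solid-state ¹³C NMR for helix types. I cannot extract proportions and alignment separately. Using two angles also assumes symmetry about the axis and could miss some tilted arrangements.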